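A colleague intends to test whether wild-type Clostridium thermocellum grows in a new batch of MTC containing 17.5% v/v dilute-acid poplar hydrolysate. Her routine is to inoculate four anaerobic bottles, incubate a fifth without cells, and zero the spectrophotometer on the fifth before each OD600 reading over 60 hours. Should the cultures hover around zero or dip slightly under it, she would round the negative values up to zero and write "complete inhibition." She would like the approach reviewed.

The design is adequate for recognizing strong growth, but it cannot support "complete inhibition." At low density, OD600 is roughly cell scattering plus dissolved absorbance, and the fifth bottle is a valid blank only while its color matches that of the cultures. C. thermocellum can lighten this medium enough to read below the blank. The support for this is negative readings and noted fading, with no direct measurement of color. A flat trace could therefore be real inhibition or growth offset by color loss.

She should keep the negative values, because a clearly negative reading already shows that the blank is mismatched. For a flat trace, she should spin culture and blank samples away from air and promptly read both supernatants at 600 nm against water. If they agree, her ordinary reading holds.

For a negative trace or a lighter culture supernatant, the first remedy to try is to give each sample its own background. This follows from standard photometry, though it has not been validated in this system. It needs a starting value, so she should collect the readings from the outset:

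1. Sample each bottle at time zero and at every later point, keeping the samples away from air.
2. Read each whole sample at 600 nm against water.
3. Centrifuge it until clear, and promptly read the supernatant against water at the same path length.
4. Subtract the supernatant value from the whole-sample value, and plot the difference over time.
5. Put the fifth bottle through the same steps.
6. Confirm apparent or borderline growth by cell counts or pellet protein, since the subtraction treats any pelleted precipitate as cells.

She should report a confirmed rise as growth, and reserve "no detectable growth" for bottles that remain flat with matching supernatants or after subtraction.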